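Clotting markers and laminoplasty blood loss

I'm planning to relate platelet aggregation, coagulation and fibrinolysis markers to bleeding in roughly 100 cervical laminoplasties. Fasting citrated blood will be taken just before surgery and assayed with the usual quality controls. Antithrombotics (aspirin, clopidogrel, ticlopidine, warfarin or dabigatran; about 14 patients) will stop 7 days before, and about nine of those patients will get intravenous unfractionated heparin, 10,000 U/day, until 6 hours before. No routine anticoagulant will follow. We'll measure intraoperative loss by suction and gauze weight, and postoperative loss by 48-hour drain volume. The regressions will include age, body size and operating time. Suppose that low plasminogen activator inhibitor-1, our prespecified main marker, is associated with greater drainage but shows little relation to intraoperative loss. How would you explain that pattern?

If this association were misleading despite good assay controls, the cause would probably lie in the patients or the drain measurement.

Residual antithrombotic action is one candidate. Seven days allows most platelets to be replaced, warfarin's effect to fade and dabigatran to clear. Unfractionated heparin at this modest dose has a half-life of roughly an hour, so only a few percent should remain after six hours. To create the pattern, these 14 or so patients would need both lower PAI-1 and substantially greater drainage. Yet any lingering effect should be strongest during surgery, and vascular disease tends to raise PAI-1. This explanation is unlikely, and repeating the regression without these patients would check it.

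Drain volume also includes serous fluid, so it overstates blood loss. However, that mostly adds scatter unless exudation tracks PAI-1. Body size, the obvious influence on both marker and drainage, is already in the model.

The likeliest explanation is therefore that low PAI-1 permits earlier clot breakdown. Intraoperative loss depends mainly on exposure, epidural veins, cut bone, surgical haemostasis and the initial formation of platelet plugs and fibrin, none of which requires much PAI-1. After closure, haemostasis depends on those clots surviving on raw bone and muscle. With less PAI-1, plasminogen activators released by surgery generate more plasmin, and oozing persists or restarts. This matches the delayed bleeding typical of PAI-1 deficiency. The result should be reported as an association consistent with greater postoperative fibrinolysis. Higher postoperative D-dimer or plasmin–antiplasmin complex in patients with low PAI-1 would support that mechanism, although benefit from tranexamic acid would need separate testing.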